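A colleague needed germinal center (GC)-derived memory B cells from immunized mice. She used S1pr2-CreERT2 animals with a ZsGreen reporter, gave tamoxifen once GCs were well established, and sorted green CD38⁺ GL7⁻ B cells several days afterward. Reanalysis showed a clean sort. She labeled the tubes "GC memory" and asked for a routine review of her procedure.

Collecting every labeled memory cell is customary, but about half may have bypassed GCs, because the driver also marks their activated precursors, early and late alike. She should repeat the sort with a Vav-tTA/tetO-H2B-mCherry division reporter, starting six days of doxycycline three days before tamoxifen. Green memory cells as mCherry-dim as GC cells are predominantly GC-derived. An isotype gate would discard genuine unswitched descendants, and bait could concentrate the wrong cells. Not every lab finds this, so she should check for higher CD80 and PD-L2 in the dim fraction.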